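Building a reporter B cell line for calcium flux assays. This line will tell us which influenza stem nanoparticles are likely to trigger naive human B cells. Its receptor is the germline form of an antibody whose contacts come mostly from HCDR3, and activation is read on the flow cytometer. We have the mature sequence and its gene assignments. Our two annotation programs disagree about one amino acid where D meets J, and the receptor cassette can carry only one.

1. Set both annotations aside at that position. They estimate a single past rearrangement, but these cells must represent many people's precursors.
2. Query deep repertoires from several influenza-unexposed people for the same D-J junction, leaving that site free, because trimming and nucleotide addition can favor a third amino acid.
3. Score each clonotype once per person, so that clone size carries no weight.
4. Install the commonest amino acid, however it affects flux. An unusually responsive receptor would pass weak particles.
5. Check that donors agree, since thin counts or near ties leave the choice unsettled.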